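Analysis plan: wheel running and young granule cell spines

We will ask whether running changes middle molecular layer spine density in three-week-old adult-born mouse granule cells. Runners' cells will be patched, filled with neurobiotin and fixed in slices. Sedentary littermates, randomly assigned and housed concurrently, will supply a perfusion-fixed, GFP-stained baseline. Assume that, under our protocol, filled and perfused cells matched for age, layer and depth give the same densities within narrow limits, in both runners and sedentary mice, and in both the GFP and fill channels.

Comparing filled cells with a perfused baseline is misleading when the preparation itself lowers the count. Granule cells of this age can show little more than half the perfused density after patching, filling and slice fixation, even when they are vividly labeled. Under those conditions, the first choice would be to collect filled sedentary controls.

Here, matched cells give the same densities in both preparations. That agreement covers both housing conditions and the channel we will count, so there is no gap to correct. Scaling the baseline down would manufacture an apparent benefit of running. The analysis will therefore follow the ordinary steps.

1. We will use the same slicing, filling, fixation and imaging protocol for which the counts agree.
2. We will select middle molecular layer segments within the matched depth range, using inclusion rules fixed before counting.
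3. A scorer will count spines on coded, cropped images, applying one definition of a spine throughout.
4. Each cell's density will be its total spine count divided by the dendritic length examined. We will average cells within each mouse, because cells from one animal are not independent replicates.
5. We will compare the mouse means with a two-sided Welch's t test at the 0.05 level. If mice share cages or litter effects need to be modeled, we will use a mixed model with those groupings.
6. We will report the runner-minus-sedentary difference and the runner-to-sedentary ratio, each with a 95% confidence interval, and state the preparation beside each density.

The perfused sedentary baseline will enter the analysis at its measured value, with no correction.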